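Dear colleague,

A quick look at marker levels would persuade you that blood vessels grown on chips do best with plenty of tumour-conditioned medium. The tumour markers do rise, but the networks become too distorted to carry fluid reliably, probably from overstimulation. About one-third conditioned medium serves better.

Subtractive hybridization, which enriches sequences more abundant in one sample than another, can mislead too. A longer first annealing sharpens enrichment while draining the single strands required for the second, until no library forms. The mechanisms are unrelated, but each has an early measure that improves while the real goal slips away.

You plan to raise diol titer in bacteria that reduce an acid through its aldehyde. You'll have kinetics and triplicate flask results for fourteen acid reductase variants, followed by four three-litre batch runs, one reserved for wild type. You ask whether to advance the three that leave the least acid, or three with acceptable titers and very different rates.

Acid clearance is just such an early measure, and selecting on it favours the hardest push. It resembles the marker or the enrichment, while fermenter titer is your working vessel or library. At higher flux, a quick reductase can probably make aldehyde faster than the next enzyme removes it, hurting cells and wasting ATP and NADPH. Your first option might thus discard your best strain.

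Please take the second. An enzyme roughly tenfold less efficient can win in the fermenter after an undistinguished flask result. The evidence is narrow, and no fixed fraction like the chip's one-third applies, so you must sample the range. Retain variants with normal growth and titers within scatter of wild type, forgiving leftover acid. Calculate v = kcat × S/(Km + S) across plausible substrate levels, then advance the best flask producer, the slowest survivor and one from the largest remaining gap.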